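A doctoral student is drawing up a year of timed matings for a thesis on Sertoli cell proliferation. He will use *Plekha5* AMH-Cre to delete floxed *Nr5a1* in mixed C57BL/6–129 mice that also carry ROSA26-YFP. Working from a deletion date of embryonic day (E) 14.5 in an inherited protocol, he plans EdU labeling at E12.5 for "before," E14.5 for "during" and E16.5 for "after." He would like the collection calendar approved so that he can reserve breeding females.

The calendar depends on E12.5 preceding Cre activity, and he should plan on the opposite. In this line and background, YFP labels essentially all Sertoli cells by E12.5, earlier than expected. NR5A1 protein is still there at that stage and is undetectable at E13.5. His "before" group could thus contain recombined cells while passing an NR5A1 stain, and his "during" group could fall after the protein has gone.

Results do differ between labs, so the inherited date may be right for the colony it came from. His first matings should establish what happens in his own.

1. Collect E12.5 and E14.5 testes carrying Cre, the reporter and wild-type *Nr5a1*. Immunostain for YFP and compare the fraction of Sertoli cells labeled at each age. This step matters most, because even partial labeling at E12.5 disqualifies it as a pre-recombination baseline.

2. If E12.5 is labeled, decide whether the thesis needs the onset of Cre activity. A fully labeled sample says only that recombination has already occurred, and dating onset requires an earlier negative stage. He could try E11.5 and adjust according to its staining, since it is not a known negative. Sertoli cells are just beginning to differentiate then, and there are no cords to locate them by.

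3. Co-stain NR5A1 and YFP at E12.5 and E13.5 in mutants, alongside Cre-positive controls with wild-type alleles. Score the Sertoli cells themselves, because Leydig and rete testis cells keep NR5A1.

4. Put two separate entries on the calendar, one for the earliest stage with reporter labeling and one for loss of the protein. Neither should be called the date of *Nr5a1* excision.

If his mice follow the pattern above, E12.5 becomes "Cre active, protein present," and E13.5 becomes the first EdU collection without detectable protein. He should reserve females for these pilot litters now and schedule the rest from their results.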